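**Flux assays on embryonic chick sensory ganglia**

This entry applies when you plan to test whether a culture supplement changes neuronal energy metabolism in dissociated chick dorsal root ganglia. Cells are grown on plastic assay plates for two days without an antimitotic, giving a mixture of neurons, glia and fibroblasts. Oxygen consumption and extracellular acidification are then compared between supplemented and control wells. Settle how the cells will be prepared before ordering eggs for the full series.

1. **Run a pilot with unpurified cells.** Cell counts cannot tell you whether purification is needed. In adult rat dorsal root ganglion cultures held overnight with cytosine arabinoside, removing the neuronal tenth of the cells leaves little of either signal. Our cultures differ in species, age, duration and drug exposure, so their non-neuronal cells may contribute more.

2. **Reserve a few sister wells in each condition.** The supplement could alter glial metabolism without altering cell proportions, and control wells alone would miss that.

3. **Wash those wells repeatedly with medium shortly after plating.** Neurons attach less firmly to plastic than the other cells. Check under the microscope that most of the chick neurons have come off, then restore the appropriate medium.

4. **Measure both rates in washed and mixed wells on the same plate.** Do this at two days, so that the estimate applies to the culture you will really use.

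5. **Stain with NeuN and DAPI, and count.** Total nuclei minus neurons gives the non-neuronal count. You need it for both kinds of well, since washing can remove other cells too.

6. **Estimate the non-neuronal share of each readout.** Multiply the washed-well rate by the ratio of non-neuronal cells in mixed wells to those in washed wells, then divide by the mixed-well rate. The figure is approximate, as the cells are being measured without their usual neighbors.

7. **Normalize to total nuclei and compare neuron percentages.** Where neurons give nearly all the signal, a drop of a fifth in their proportion lowers the normalized rate by about a fifth, which could pass for an effect of the supplement.

8. **Choose the preparation.** If the non-neuronal share could explain the supplement's effect, try neuronal enrichment or describe the results as mixed-culture data. If it is too small, run the full series unpurified.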